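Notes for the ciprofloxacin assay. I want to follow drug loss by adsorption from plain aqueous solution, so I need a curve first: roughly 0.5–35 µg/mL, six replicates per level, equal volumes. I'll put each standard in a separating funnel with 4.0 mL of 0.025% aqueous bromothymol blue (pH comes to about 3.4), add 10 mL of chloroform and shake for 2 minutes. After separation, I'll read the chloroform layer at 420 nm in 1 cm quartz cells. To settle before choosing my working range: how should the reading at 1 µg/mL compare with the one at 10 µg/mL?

The 1 µg/mL standard should give about a tenth of the absorbance at 10 µg/mL, since each drug cation carries one dye anion into the chloroform.

Free dye could flatten that ratio if much extracted as a yellow species. At pH 3.4, however, it is mainly a sulfonate anion that extracts poorly without a partner cation. Any small background will be nearly equal in every funnel, so zero against water extracted identically. Dye supply is also ample: roughly 1.6 µmol, against 0.3 µmol of drug even in 10 mL of the higher standard.

Expect a ratio near 1:10 against that blank, and let replicate scatter set the lowest working concentration.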